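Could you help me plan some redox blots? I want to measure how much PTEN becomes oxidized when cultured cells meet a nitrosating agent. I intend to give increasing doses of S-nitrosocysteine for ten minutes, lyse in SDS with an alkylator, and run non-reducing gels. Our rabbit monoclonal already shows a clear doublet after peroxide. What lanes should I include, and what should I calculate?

Build the measurement around disappearance of the reduced band. Your peroxide doublet cannot show whether the antibody recognizes what S-nitrosocysteine produces. Any product it misses drops out of oxidized/(oxidized + reduced), making oxidation look too small.

Clear the excess alkylator, then prepare three portions per lysate, untreated cells included. One gets vehicle, one 20 mM ascorbate, and one 20 mM DTT. After 30 minutes in the dark at 25°C, add non-reducing sample buffer containing 100 mM maleimide and load them on one gel.

Express each reduced band relative to total-protein stain, never summed PTEN. With R as the vehicle value, report **100 × (1 − R_dose/R_untreated)** as percent loss of reduced PTEN.

The DTT values should be flat across doses. A decline suggests protein loss, irreversible oxidation, or incomplete reduction. Rescue by DTT alone favors a disulfide, while ascorbate rescue suggests an S-nitrosothiol. Include a known S-nitrosothiol to prove the ascorbate works.

Poor detection is documented for just one antibody in rat smooth muscle cells, and these lanes will test yours.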